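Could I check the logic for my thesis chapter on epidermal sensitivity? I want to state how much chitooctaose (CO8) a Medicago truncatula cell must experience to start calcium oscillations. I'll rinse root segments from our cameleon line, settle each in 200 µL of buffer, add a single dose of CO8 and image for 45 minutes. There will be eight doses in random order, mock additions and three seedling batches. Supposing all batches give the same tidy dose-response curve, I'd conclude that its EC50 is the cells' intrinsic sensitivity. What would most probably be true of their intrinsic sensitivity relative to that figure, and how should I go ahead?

Random order, mock additions and three batches deal well with drift, handling responses and batch variation. Diffusion should be a modest problem for exposed epidermal cells if the dose is mixed in. What remains is whether the concentration added is the concentration the cells experience.

Roots secrete chitinases and carry them in their walls, and CO8 is a substrate. Rinsing removes enzyme already released, but leaves wall-associated activity and does not stop secretion, which cutting and chitin perception may increase. The segment can therefore condition its 200 µL while settling and then digest the dose during imaging. At 10 nM, the chamber holds only two picomoles. Loss could be greatest right at the cell surface, where the receptors are.

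Reproducibility would not expose this. Well below enzyme saturation, roughly the same fraction is lost at every dose, so the curve shifts while keeping its tidy shape, and similar batches shift alike. Cleavage also yields shorter oligomers such as CO4, which themselves trigger oscillations in Medicago. These could offset some of the loss, but part of the response would then belong to another ligand, and further digestion gives largely inactive fragments.

The cells are therefore most probably more sensitive than the figure suggests, with a true half-maximal CO8 concentration below the nominal EC50. That direction is likely rather than certain, and its size cannot be inferred from this design.

The best course is to run the dose series under continuous perfusion with fresh CO8, increasing the flow until the EC50 stops moving, and to check by mass spectrometry that CO8 survives passage over the tissue. Since digestion within the wall may persist, the chapter should report an apparent EC50 for the tissue, which is probably an upper bound on the cellular value.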